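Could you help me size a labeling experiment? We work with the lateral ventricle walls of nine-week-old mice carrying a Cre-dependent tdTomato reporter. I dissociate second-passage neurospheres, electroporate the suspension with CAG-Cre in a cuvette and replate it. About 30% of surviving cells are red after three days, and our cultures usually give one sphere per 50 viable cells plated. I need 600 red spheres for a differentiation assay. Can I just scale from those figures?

Yes, scaling is a reasonable starting point here. It fails when plasmid is electroporated from the ventricle of an intact adult brain, because that route mainly reaches the ependymal layer and essentially misses the sphere-forming lineage. You are pulsing dissociated spheres in a cuvette, so the cells you want are directly exposed to DNA. Keep your method and proceed as follows.

1. Make the initial estimate. Viable cells needed equals desired red spheres divided by (labeled fraction × spheres per cell). Your figures give 600 / (0.30 × 0.02), or 100,000 cells surviving electroporation. Increase the starting number to cover your usual losses.

2. Run a small pilot with cultures from about three mice. Include cells pulsed without DNA to check background fluorescence, and untreated cells to measure how much the pulse reduces sphere formation.

3. Plate at a consistent low density and avoid moving the dishes, since aggregation produces mixed spheres. Confirm delivery at three days as you do now.

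4. Choose a minimum sphere diameter before scoring. On your usual counting day, record red and total spheres above it, and list smaller clusters separately.

5. Dissociate and replate some red spheres to confirm self-renewal. Cre recombination is permanent, so their descendants will stay red after the plasmid has been diluted away.

6. Update the calculation with the red fraction among full-sized spheres and the sphere yield after electroporation. These may differ somewhat from your starting figures, because spheres contain a mixture of cell types.

7. Scale up with a modest margin for handling losses, collect your 600 red spheres and begin differentiation.

Because your question concerns behavior in culture, direct transfection is sufficient and you do not need another mouse line.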